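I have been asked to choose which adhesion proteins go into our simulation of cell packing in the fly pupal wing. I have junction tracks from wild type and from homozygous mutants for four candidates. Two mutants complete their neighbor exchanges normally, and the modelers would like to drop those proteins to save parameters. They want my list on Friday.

Dropping those two assumes they have no influence, which these tracks cannot establish. Competing junctions may stay balanced when every cell loses a protein, yet fail when only some do. I will request small marked clones of the same alleles and sort quartets by whether one or both separating cells, joining cells or surrounding neighbors are mutant. For each class separately, I will compare the fraction failing with wild-type quartets in the same wing and with the homozygotes. On Friday, both proteins stay listed, with dependence on neighbor differences marked as untested.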